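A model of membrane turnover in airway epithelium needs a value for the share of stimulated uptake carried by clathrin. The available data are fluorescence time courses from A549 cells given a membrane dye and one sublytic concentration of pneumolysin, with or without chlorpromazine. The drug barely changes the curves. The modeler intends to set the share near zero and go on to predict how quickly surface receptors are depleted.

Begin with what the parameter requires. Fluorescence reflects starting brightness, basal uptake and the toxin response. To isolate the last, define R(t) as F(t)/F(0) with toxin divided by F(t)/F(0) without it, keeping drug treatment the same. Let A be the area under R(t) − 1. Within an experiment, the apparent share is:

s = 1 − A(drug)/A(vehicle).

Suppose the drug blocks a fraction f, but injures toxin-treated cells enough to add signal J. Then A(drug) = (1 − f)A(vehicle) + J, so:

s = f − J/A(vehicle).

Joint injury can thus erase a real contribution, even when each agent alone is harmless. This mechanism is unproven, and sensitization needs checking outside glia.

Fluorescence alone cannot separate f from J. Measure propidium iodide-positive cells over total cells during uptake under vehicle, drug, toxin and both, at progressively lower toxin doses. Estimate s only where stimulation persists, permeabilization is below about 5%, and the drug adds none. Otherwise, change inhibitors.

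Corroborate with unrelated, validated perturbations under the same controls. Even then, s describes drug-sensitive bulk uptake, and each receptor's route needs its own test.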